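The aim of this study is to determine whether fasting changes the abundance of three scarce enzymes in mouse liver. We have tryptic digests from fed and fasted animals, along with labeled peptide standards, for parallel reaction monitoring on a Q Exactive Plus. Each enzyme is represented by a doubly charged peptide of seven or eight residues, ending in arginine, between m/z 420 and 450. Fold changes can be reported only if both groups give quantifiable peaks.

Each peak area comes from fragments that survive the collision cell. Peptides this short probably cleave so readily that surplus energy destroys useful ions, which could leave the lower group unquantifiable. We will therefore set collision energy before running samples. Standards will be injected at direct CE 10, the instrument minimum, then in increments of 2 until signal clearly falls. We expect maxima at 10-12, about half the value converted from the customary normalized setting of 27. If a curve only declines, we will adopt 10 and report it as instrument-limited.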